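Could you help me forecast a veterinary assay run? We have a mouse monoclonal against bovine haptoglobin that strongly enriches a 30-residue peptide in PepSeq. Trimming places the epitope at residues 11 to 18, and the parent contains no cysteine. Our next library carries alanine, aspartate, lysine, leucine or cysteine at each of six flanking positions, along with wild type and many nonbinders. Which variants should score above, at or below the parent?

Put all six cysteine variants below the parent, including those farthest from the epitope. You might expect a lone cysteine to join two peptides into a dimer that is captured better, but in this assay it tends to lower enrichment wherever it sits.

For the other four amino acids, forecast a wide spread with no preferred direction. An intact epitope does not guarantee a wild-type score, because surrounding sequence alone can move Z severalfold.

Run the library in triplicate, then check the forecast:

1. Divide each variant's mean Z by the wild-type mean Z.
2. Group the ratios by the amino acid introduced. Having six positions helps you separate amino acid effects from position effects.
3. Take the median cysteine ratio as your estimate of the penalty.
4. Use the spread of the other ratios to judge how much context moves the signal.

The cysteine expectation rests on few antibodies, so let your run supply its size. A drop in those variants would be no reason to extend the epitope beyond residues 11 to 18.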